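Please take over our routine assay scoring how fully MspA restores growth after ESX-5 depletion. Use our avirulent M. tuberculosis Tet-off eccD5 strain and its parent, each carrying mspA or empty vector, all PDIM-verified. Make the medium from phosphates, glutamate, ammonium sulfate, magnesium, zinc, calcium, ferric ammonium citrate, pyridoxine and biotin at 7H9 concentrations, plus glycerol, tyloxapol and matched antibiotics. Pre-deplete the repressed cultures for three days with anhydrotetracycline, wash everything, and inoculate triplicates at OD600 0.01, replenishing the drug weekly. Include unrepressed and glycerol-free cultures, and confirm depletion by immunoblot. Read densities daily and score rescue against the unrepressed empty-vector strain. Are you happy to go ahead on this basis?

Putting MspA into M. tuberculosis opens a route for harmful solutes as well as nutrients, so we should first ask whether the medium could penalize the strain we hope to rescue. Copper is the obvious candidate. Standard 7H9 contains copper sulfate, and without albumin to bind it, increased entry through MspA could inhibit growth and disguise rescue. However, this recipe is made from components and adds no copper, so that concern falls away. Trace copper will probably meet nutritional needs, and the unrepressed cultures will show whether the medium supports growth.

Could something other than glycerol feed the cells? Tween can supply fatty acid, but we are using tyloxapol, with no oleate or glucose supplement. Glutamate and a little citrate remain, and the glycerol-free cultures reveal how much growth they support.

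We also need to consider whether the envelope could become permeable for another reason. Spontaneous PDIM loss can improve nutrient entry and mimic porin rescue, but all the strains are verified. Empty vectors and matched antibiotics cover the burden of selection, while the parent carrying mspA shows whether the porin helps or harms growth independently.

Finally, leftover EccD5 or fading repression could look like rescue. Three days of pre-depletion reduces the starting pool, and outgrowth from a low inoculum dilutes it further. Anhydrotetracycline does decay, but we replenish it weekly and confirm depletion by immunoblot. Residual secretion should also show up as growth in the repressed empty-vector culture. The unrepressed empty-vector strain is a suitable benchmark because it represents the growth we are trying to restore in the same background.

One assumption is still untested: does the conditional strain carrying MspA tolerate the rest of this medium as well as that benchmark does? The parent cannot tell us, because its ESX-5 is normal. If an ingredient harms only the combination, we would record its toxicity as a failure to rescue.

General principles do not single out such an ingredient. Experimental evidence, though limited, indicates that zinc is one. At its ordinary 7H9 concentration it can delay the MspA-expressing conditional strain, repressed or not, while the parent carrying MspA looks healthy. The usual iron does not do this. Why the strain is so sensitive remains unproven, but leaving out copper alone risks making complete rescue look partial.

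We should therefore omit zinc too, retain the ferric ammonium citrate, and score rescue within that medium. To check the effect in our strain, we should also grow the unrepressed conditional pair with 3.5 µM zinc and see whether the mspA culture falls behind.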